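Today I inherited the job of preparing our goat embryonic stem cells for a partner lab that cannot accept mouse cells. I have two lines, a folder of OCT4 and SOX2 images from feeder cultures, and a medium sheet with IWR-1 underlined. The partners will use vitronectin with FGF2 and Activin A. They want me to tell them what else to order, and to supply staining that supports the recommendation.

These images reflect the medium plus whatever the feeders secreted, probably including WNT. Bovine cells need IWR-1 on feeders, yet keep both markers without it for at least four passages in our partners' conditions unless WNT is activated. Labs disagree, and goats may differ, so I must check. On vitronectin, I will compare 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, both and neither, staining after five passages alongside feeder withdrawal. Loss confined to that control and CHIR99021 alone would justify short-term omission.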